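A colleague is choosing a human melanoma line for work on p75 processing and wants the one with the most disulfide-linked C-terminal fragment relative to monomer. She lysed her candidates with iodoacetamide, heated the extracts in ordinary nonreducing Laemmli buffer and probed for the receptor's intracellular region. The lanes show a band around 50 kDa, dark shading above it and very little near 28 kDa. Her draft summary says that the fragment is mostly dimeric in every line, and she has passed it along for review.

The summary should wait for a repeat blot with 1% β-mercaptoethanol in the sample buffer. Dark shading with scant monomer is how p75-CTF can behave when reductant is absent, probably because some of it stays in large aggregates. Monomer then goes uncounted, so the lines may look more dimeric than they are. Her iodoacetamide does not exclude this. Avoiding reductant was understandable, but the dimer is joined within the transmembrane segment and tolerates a dose sufficient to clear the smear.

I recommend that she repeat the work as follows.

1. Make cold extracts with protease inhibitors, keeping iodoacetamide at 10 mM to restrict disulfide formation after lysis.

2. Split one extract among SDS buffers with 0%, 1% and the standard 5% β-mercaptoethanol. Leave gaps on the gel, as reductant travels between lanes. This check matters because the recommended dose reflects just one group's practice.

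3. Look at the 1% lane for fading of the shading, recovery of monomer at 25–30 kDa and a dimer still near 50 kDa. Go a little higher if shading remains, or lower if the dimer is lost. Do not swap in equimolar DTT, which can break the dimer at much lower concentrations.

4. Verify that complete reduction removes the upper band. Also check that a construct with alanine replacing the transmembrane cysteine, equivalent to C257A, gives no such band in cells lacking their own p75.

5. If the dimer is hard to see, consider low fragment abundance. Treat an extra dish with 10 µM compound E for 16 hours as a positive control, but leave it out of the ranking because its processing has been altered.

6. Run all candidates at the chosen dose, with equal heating and equal time in buffer, and rank them by dimer signal divided by monomer signal.

Her revised summary should state the reductant percentage. It can say which line has the higher ratio, but it cannot establish what share is dimeric inside the cells.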